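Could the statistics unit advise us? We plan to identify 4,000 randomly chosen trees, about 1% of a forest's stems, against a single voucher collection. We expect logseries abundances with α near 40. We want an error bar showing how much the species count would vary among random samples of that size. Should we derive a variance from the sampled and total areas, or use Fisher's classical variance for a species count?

Inconsistent naming is the obvious worry, but your single voucher collection takes care of it.

A small sampling fraction paired with a ready-made variance does make us pause. When a count is projected to a much larger whole, its error must include the unseen remainder and the uncertainty of the projection. Fisher's formula omits these, so for a regional total projected from 1%, the real standard error is three to five times larger.

You, however, are asking about the count in another 4,000 trees from the same forest. Nothing is projected, and this repeat-sampling variation is what the formula was derived for.

Use Fisher's variance. With far more individuals than α, it is close to α ln 2, or about 28 here. Report your observed count with a standard error of about five species.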